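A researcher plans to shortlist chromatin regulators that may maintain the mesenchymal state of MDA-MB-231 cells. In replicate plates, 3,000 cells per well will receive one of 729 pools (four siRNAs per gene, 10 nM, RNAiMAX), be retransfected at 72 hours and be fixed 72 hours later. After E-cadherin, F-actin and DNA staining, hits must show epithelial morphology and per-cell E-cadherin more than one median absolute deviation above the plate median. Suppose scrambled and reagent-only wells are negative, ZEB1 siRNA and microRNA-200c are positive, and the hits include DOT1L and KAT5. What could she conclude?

The controls would show that transfection alone does not produce the phenotype and that six days of treatment can reveal an epithelial shift in these cells. What remains is how much weight an individual hit can carry.

One median absolute deviation is a permissive threshold, which roughly a sixth to a quarter of inactive wells could exceed, depending on scaling. Used alone, it would swamp the list. Requiring epithelial morphology as well, with replicate plates, should remove much of that noise, and some leniency suits a shortlist.

An siRNA can also act through its seed sequence, repressing ZEB1 or other transcripts as a microRNA would. Scrambled controls cannot exclude this. Pooling four sequences at 10 nM dilutes each seed, although some false hits remain likely. Similarly, losing a regulator such as KAT5 could slow growth and alter cell shape, but toxicity alone is unlikely to reproduce both epithelial organisation and increased E-cadherin. The existing DNA images allow a check of cell number and nuclear damage. Both effects could remove particular candidates without invalidating the screen.

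She could conclude that the pools targeting DOT1L, KAT5 and the other hits shift MDA-MB-231 cells towards an epithelial phenotype, making these genes reasonable candidates for maintaining the mesenchymal state. That is the shortlist she wanted. Establishing a role for either gene would then require individual siRNAs with confirmed knockdown, followed by rescue or an independent perturbation such as CRISPR interference.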